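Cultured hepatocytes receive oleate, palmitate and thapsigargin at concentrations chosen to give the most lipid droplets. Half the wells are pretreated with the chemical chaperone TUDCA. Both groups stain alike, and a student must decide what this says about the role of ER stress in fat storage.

**Does this exclude a role for ER stress?**

No. Heavy palmitate loading can erase a chaperone's visible benefit, even when it works at lighter loads.

**Which control is missing?**

The student needs matched wells given only fatty acids. If their lipid per cell is F, and adding thapsigargin gives S, the stressor contributes just (S − F)/S of the signal.

**What should be run next?**

Test 0, 50, 100 and 200 µM palmitate at constant oleate, including neither drug, each alone and both. Assess rescue at the lowest load where S clearly exceeds F.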